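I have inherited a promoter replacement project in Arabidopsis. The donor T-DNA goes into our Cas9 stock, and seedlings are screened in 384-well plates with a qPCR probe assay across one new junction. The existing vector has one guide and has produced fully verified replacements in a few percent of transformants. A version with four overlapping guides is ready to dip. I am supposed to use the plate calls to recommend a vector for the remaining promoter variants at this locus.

A quick ranking from the plates could call these vectors equal even if the four-guide version made severalfold fewer usable plants. The probe sees one junction and cannot tell me whether the whole replacement is right. Swapping a promoter depends on homology-directed repair just as tagging does, and where one guide is already efficient, further cassettes can depress precise repair without increasing cutting. Saturated Cas9 or crowding at the target might explain that, but neither is proven.

Here is what I need to do.

1. I will confirm which guide is best by measuring indels for each alone, in about twenty transformants of our own Cas9 stock. Rankings from an all-in-one vector may not transfer.
2. I will make one cassette of that guide my default, and dip the existing vector alongside any challenger.
3. I will record qPCR positives and precise replacements in separate columns. The second column requires the correct full-length allele, amplified from outside both arms. Since the old and new promoters could be similar in length, I will sequence the products.
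4. If one cassette still gives a few percent, it stays. Were it nearer half a percent, I would try three copies, several different guides, and the runner-up alone. Reusing the U6 promoter appears acceptable.
5. I will budget 3/p transformants, with p the precise fraction, for a 95% chance of at least one replacement. At 0.03, that is 100 plants.
6. I will ask whether the added guides raised indel frequency, and compare precise counts by Fisher's exact test.

This is a working rule from limited evidence, and other groups have had mixed outcomes, so my parallel dip is the check that it applies here. If I get only a handful of events, I will report the ranking as uncertain.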